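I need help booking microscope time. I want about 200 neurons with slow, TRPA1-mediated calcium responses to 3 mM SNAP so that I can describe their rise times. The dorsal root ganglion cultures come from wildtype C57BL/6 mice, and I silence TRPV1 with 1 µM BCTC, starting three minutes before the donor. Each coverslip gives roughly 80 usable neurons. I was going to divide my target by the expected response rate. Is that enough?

Yes, that calculation suits your design. It can fail badly when neurons come from TRPV1 knockouts, which may lose nearly all their slow SNAP responses, possibly because TRPA1 needs ongoing support from TRPV1. Your neurons have working TRPV1 until minutes before the stimulus, and such brief blockade leaves most slow responses in place.

Use cells needed = target responders / response rate. Taking roughly one in six as a starting estimate, you need about 1,200 neurons, or 15 coverslips. Spread these over several animals and add a few spares for failed recordings.

Apply SNAP for five minutes with BCTC still present. Set your cutoff at the first dip after the background peak in the histogram of fold changes, and count onsets later than about a minute as slow. On a separate coverslip, add 100 µM AP-18 to confirm that TRPA1 carries them.

Findings on these channels differ between labs, so check the rate and amplitudes in your first session and adjust the booking to match.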